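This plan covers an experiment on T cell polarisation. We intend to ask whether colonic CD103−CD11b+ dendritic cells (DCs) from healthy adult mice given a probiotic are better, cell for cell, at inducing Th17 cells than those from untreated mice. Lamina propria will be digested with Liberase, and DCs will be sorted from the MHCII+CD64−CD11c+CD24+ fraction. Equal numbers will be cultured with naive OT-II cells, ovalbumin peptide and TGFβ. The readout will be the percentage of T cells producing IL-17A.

Potency will be compared within separately sorted populations, because equal numbers of cells from this gate need not contain equal numbers of DCs. The gate includes CD14+CD26− macrophages, which lack CD64, F4/80 and CD88 and do not induce Th17 cells in culture. A change in their share could look like a change in DC potency. Removing all CD14+ cells would also mislead, since it would remove CD14+CD26+ DCs, which do induce Th17 cells.

1. Tissue will come from the distal colon in both groups. Both CD14+ subsets are abundant there, and matching the region keeps anatomy out of the comparison.
2. Cells will be stained for CD14 and CD26 together, with a CD26 isotype control and no CD14 in the dump channel. A few preliminary samples will be inspected for CD14+ cells in the CD64− gate, with conventional macrophages as the positive reference.
3. Live MHCII+ cells will be cleared of Ly6C+, CD64+ and CD88+ events, then gated as CD11c+CD24+ and CD103−CD11b+. CD103+ DCs will be tallied separately.
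4. A plot of CD14 against CD26 will define three sort gates: CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− atypical macrophages.
5. Their fractions will be recorded for each mouse. The CD14+ subsets make up roughly 30% of the gate together, a figure we will use only to plan yields.
6. Each population will be cultured separately at the same ratio to T cells.
7. The split will be confirmed in untreated mice. Among CD14+ cells, only the CD26+ fraction should induce Th17 cells, and the CD26− fraction should be vacuolated and take up more apoptotic cells.

Changes in the fractions will be reported as changes in composition. We will conclude that the probiotic improves DC potency only if Th17 induction rises within one of the sorted DC populations.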